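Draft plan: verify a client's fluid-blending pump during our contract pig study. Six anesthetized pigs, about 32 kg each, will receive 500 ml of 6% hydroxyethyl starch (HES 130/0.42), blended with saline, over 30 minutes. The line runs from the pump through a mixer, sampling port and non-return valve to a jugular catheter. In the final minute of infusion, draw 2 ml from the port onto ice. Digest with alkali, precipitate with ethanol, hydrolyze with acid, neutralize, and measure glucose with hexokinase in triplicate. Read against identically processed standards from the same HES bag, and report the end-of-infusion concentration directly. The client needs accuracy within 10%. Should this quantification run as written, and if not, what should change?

The assay rests on sample and standard yielding the same amount of glucose per gram of starch. Acid hydrolysis leaves hydroxyethyl ethers largely intact, and the hexokinase assay responds essentially to unsubstituted glucose, so recovery is well below the total sugar content. If the sampled polymer were more heavily substituted than the standard, the result would be low despite tight triplicates and a straight calibration line.

The strongest case for such a mismatch comes from the pig. Plasma amylase preferentially cleaves lightly substituted regions, and the kidneys clear the small fragments, so circulating HES gradually ceases to resemble the bag. This sample, however, comes from upstream of a non-return valve while the line is flowing forward at about 17 ml per minute or more. It has never met blood. Its substitution is that of the bag, and the incomplete glucose yield cancels in calibration. Blood glucose and plasma proteins are excluded for the same reason.

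Blending with saline changes concentration without changing the polymer. Ethanol precipitation can depend on salt and starch content, but the bag already has an isotonic carrier, and a standard curve taken through every step captures concentration-dependent losses. Losses during alkali treatment and hydrolysis are likewise shared. Residual differences should amount to a few percent.

Sampling could mislead if the port saw alternating slugs of starch and saline. It lies after the mixer, though, and 2 ml represents several seconds of flow. Thirty minutes is also ample to clear priming fluid. One late sample cannot describe the whole infusion, but the reported quantity is only the end-of-infusion concentration.

The quantification should run as written, with the concentration reported directly against the identically processed, same-bag standards. Confidence is high that it will meet the client's 10% requirement.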